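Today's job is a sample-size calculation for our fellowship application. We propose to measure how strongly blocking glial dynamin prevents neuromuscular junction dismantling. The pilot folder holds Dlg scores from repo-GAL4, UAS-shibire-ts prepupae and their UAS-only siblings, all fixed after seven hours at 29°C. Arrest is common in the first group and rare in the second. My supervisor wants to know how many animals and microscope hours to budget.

The calculation depends on the effect size, and this folder cannot supply it. I have no animals with repo-GAL4 alone, a genotype that can show arrest at around half to two-thirds of junctions. If I use the whole pilot gap, I could budget for an effect several times larger than the real one. Required numbers rise roughly with the inverse square of the effect, so that would be a serious shortfall.

I cannot borrow a baseline either, because the evidence is from a single group and stocks may differ. I need a fresh pilot with the experimental cross and each parent crossed to the background strain, reared at 18°C and warmed together as white prepupae.

My planning effect will be experimental arrest minus the larger control value. I will use a cautious estimate from its confidence interval and allow for correlated junctions within animals. If the driver already arrests most junctions, I will budget for backcrossing or screening another driver, since no number of animals can lift arrest above 100%.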